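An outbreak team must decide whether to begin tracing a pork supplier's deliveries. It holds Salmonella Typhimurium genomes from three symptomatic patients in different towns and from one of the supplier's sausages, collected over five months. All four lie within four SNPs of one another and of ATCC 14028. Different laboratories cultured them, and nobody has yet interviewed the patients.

**1. How do matches like these arise?**

A control culture can contaminate or be swapped with a specimen, a person can catch a laboratory strain, or descendants of that strain can be acquired from food, animals or the environment. ATCC 14028 descendants do circulate, possibly through repeated escapes that die out before diverging much. All three routes can yield identical core genomes, so the distances justify neither dismissing the results nor blaming the sausage.

**2. What should the team establish before deciding?**

Begin by asking every laboratory that handled each sample which controls it actually used and when. Contamination is unlikely where the strain is absent and more plausible after simultaneous manual handling.

Compare the whole assemblies with the reference and each other, excluding contaminating DNA and sequencing controls. Engineered transposons or markers indicate laboratory origin. Newly acquired natural plasmids or prophages favour time outside, but expect them in only about one field isolate in ten. Having neither feature resolves nothing.

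Review the sources, dates and places of other cluster members, confirming key details with submitters. Independent recoveries by laboratories that do not use the strain support circulation.

Interview the patients about pork, other foods and animals, and about laboratory work, practical classes, household contacts and biological waste transport. Lacking a laboratory connection does not imply contamination.

Reculture the original samples or, preferably, have fresh ones tested independently. Resequencing an isolate would simply reproduce any earlier contamination.

**3. When is tracing the deliveries justified?**

A confirmed sausage result merits food safety follow-up in itself. Attributing the illnesses to that supplier also needs exposure or distribution evidence, because identical genomes occur in unrelated settings. Until then, keep all three patients as provisional cases unless independent evidence indicates contamination. Report that the lineage occurs in both laboratory stocks and real infections, and that the source is unresolved.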